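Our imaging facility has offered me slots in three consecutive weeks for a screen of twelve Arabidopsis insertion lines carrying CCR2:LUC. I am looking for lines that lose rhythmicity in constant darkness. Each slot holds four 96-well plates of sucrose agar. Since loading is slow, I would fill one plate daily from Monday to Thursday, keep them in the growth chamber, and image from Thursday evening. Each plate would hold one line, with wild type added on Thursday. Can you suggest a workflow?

Please load everything on Thursday, even if you need a helper or fewer plates. Under your schedule, Monday's seedlings get three light/dark cycles in the wells while wild type gets none. That alone can flatten their rhythms in darkness, push their peaks about three hours later, and make something like one in four unfittable. A normal line could easily become your best hit.

Sow separately for each slot, about six days ahead, and do all entrainment on the growth plates. Transfer late in Thursday's light period, spreading the lines and wild type across plates, and start the camera at dusk. Write down each loading time.

If advance loading is unavoidable, first compare wild type kept in wells for zero to three cycles, matched for age at recording. Adopt the shortest practical stay for every line, and load enough extra seedlings to replace the failures you see. Do not rely on salicylic acid to preserve waiting plates. It can reduce failures, but it can also shorten period and, at higher doses, advance phase and yellow the plants.

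Analyze all traces by FFT nonlinear least squares over one fixed window of at least three cycles. Use the second circadian peak for phase and the standard deviation of period for precision.

Unfitted seedlings are central to a screen for lost rhythms, so list their percentage for each line. Assign each a relative amplitude error (RAE) of 1, and rank lines by (sum of fitted RAEs + number of failures) / total seedlings. The weakest lines will score highest.

Before naming hits, check whether damping, phase, precision or these scores track days in the wells. This guidance draws on a single laboratory's experience, so repeat the wild-type comparison if you move to constant light, sucrose-free agar or larger vessels.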